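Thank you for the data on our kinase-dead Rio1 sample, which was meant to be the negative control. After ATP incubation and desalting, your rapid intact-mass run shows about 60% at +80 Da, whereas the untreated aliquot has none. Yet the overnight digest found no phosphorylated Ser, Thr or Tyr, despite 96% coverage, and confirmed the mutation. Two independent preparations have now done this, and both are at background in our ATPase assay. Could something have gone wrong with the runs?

Both runs are probably right, and the likeliest explanation is phosphoaspartate. Rio1 forms this intermediate on its metal-binding aspartate, and it can survive rapid intact analysis but hydrolyses during overnight digestion. If your mutation spares that residue, the "kinase-dead" protein could split one ATP and keep the products, leaving ATPase activity at background.

To check:

1. Treat the ATP-loaded, desalted protein with 100 mM neutral hydroxylamine for 30 minutes alongside a buffer control, then repeat the intact mass. Phosphoaspartate should disappear, whereas phosphorylated Ser, Thr and Tyr persist.
2. If it disappears, locate the site using a quick, cold pepsin digest or borohydride trapping.
3. If it persists, cover the missing 4% with another protease.

The mutant remains a reasonable negative control for repeated turnover, but any function it supports could still depend on a single ATP cleavage. For phosphoryl transfer, mutate the metal-binding aspartate (D341 in human RIOK1). Check both mutants in a single-turnover assay with alpha-labelled ATP, denaturing to count bound ADP too.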